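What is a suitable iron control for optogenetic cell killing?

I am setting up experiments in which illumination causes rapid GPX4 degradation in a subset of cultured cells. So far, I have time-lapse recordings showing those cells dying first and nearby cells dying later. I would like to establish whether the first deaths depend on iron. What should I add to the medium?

Best answer: Use a membrane-permeable chelator, such as 100 µM 2,2′-bipyridyl, from before illumination until imaging ends. Locate the triggered cells in advance and compare their survival with matched vehicle controls, counting neighbors separately. Improved survival argues that they need iron.

The customary choice, deferoxamine, stays largely outside cells. It can prevent the later deaths yet miss the first ones, even when given hours early, falsely suggesting iron independence. Reports are few and conflicting, so try the two in parallel and confirm that bipyridyl alone is tolerated.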